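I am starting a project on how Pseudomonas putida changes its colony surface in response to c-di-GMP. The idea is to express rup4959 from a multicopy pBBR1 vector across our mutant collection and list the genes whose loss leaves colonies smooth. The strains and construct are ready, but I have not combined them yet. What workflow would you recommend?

Your screen treats the absence of wrinkles as a hit, so anything that disables the cyclase creates a false hit. The most important choices are how you deliver it and how you confirm smooth strains.

Choose conjugation even if electroporation looks quicker. Electroporated pBBR1 constructs with this gene have been described as rearranging, unlike those transferred by mating, and neither drug resistance nor colony PCR reliably exposes the damage. Support for this is slim and the mechanism is unknown, which is why the plan includes direct plasmid checks.

On the first day, inoculate your recipients at 30°C and two E. coli strains at 37°C, one donating the construct and one supplying pRK600. Give each its own antibiotics. Plan crosses for the wild type and empty vector too.

On the second, mix the three partners at about 0.75 mL apiece. Centrifuge, wash, and concentrate into 50 µL LB. Incubate the drop overnight at 30°C on a 0.45 µm membrane over drug-free LB agar.

On the third, disperse the cells in 10 mL M9 buffer and plate serial dilutions. The LB plates need 100 µg/mL nitrofurantoin against E. coli, plus either 25 µg/mL kanamycin or 50–100 µg/mL gentamicin to match your vector. Confirm that they stop each individual parent. Chloramphenicol cannot eliminate a pRK600 helper.

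Once colonies appear, streak a minimum of 50 from every background onto selective LB. Inspect them by stereomicroscope after 48 hours at 30°C. Most backgrounds will be uniform, but note the fractions and pursue every form in those that divide.

A gene joins your list only after three further tests. The recovered plasmid must match the original by digestion or complete sequencing. Smoothness must recur in another 50 exconjugants after you cure the strain through unselected growth, verify loss by sensitivity and extraction, and mate again. Finally, complementation must bring the wrinkles back.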